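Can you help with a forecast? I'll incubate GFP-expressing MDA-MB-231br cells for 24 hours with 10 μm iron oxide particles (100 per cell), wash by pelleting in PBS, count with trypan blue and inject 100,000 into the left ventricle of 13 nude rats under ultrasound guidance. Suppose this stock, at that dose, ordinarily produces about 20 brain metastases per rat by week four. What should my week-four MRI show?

The forecast depends first on scale. A 10 μm sphere occupies about 520 μm³, while a tumour cell occupies roughly 2,000 to 4,000 μm³. One hundred particles therefore amount to more than ten cell volumes. A cell might engulf one or a few, so uptake saturates with nearly all the particles still outside. Iron loading with micron-sized particles usually changes growth little, but these inclusions could impair survival and capillary passage.

The larger problem is the wash. Dense particles of this size sediment faster than cells and join the pellet, and trypan blue counting does nothing to remove them. Each dose of 100,000 cells could carry roughly 5 to 10 million particles. Even if rinsing the monolayer removed 90%, they would outnumber the cells several times over.

These rigid spheres are wider than rat capillaries, which are about 4 to 6 μm across. If the brain receives a few percent of cardiac output, roughly 100,000 or more could lodge there, against a few thousand tumour cells. Others would embolise the heart and kidneys.

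The week-four MRI is therefore unlikely to show the usual 20 clean metastases. Expect widespread, persistent signal voids from lodged particles, probably with microinfarcts, obscuring whatever tumours grow, and some rats may suffer strokes or die early. The particle size should be checked before any injection. If it really is 10 μm, switch to particles of about 1 μm, rinse the adherent cells thoroughly and confirm microscopically that few free particles remain. About 20 metastases per rat then becomes a reasonable forecast.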